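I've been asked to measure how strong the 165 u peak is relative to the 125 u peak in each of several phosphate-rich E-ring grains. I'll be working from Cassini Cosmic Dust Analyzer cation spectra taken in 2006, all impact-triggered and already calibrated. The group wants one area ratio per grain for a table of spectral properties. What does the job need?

Recognized phosphate-rich grains in these data cluster in impact-triggered recordings, while most salt-rich spectra are ion-triggered. That matters when someone asks how common the grains are, since the share comes out nearly three times lower across the whole salt-rich class than among its impact-triggered members.

My table involves no count of grains, though. Each ratio compares two peaks within one recording, and both peaks are there. I'll subtract the baseline, integrate both peaks consistently, divide the 165 u area by the 125 u area, and enter each ratio with its usual noise uncertainty.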